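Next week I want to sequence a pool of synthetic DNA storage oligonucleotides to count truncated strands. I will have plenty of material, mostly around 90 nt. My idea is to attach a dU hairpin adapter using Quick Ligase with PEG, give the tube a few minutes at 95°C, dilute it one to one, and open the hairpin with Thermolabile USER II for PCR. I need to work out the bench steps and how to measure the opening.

The step that matters most is the transfer from ligation to digestion. If I simply pipette USER II into that heated, half-strength mixture, I should expect only about a tenth of the ligated strands to open. Why this happens is unknown. I could easily miss it by testing adapter alone in fresh ligation buffer, where cutting is almost complete.

I therefore need to watch ligated product. My pool has mixed lengths, so I will use one oligonucleotide of defined length to get a band I can quantify. I will order the adapter with its dU in the stem, where free adapter cuts more completely than in the loop.

First, I will ligate and heat the test strand just as I would the pool, and divide it three ways. One share gets USER II directly after dilution. Another gets the same with CutSmart added to 1×.

The last share gets the full cleanup. I will top up 10 µL of the original ligation with 40 µL of water, run it through an RNA Clean & Concentrator column and collect it in 10 µL. Each digest takes 5 µL of that, 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II at 1 U/µL, for 15 minutes at 37°C. I won't trim this recipe, because it swaps the buffer and removes ligase and PEG together, and I can't say which change matters.

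Each share needs a twin without enzyme, handled and loaded identically on a denaturing gel. I will divide the treated intensity of the intact ligated band by its twin's and subtract the result from one.

I expect about 85% opening from cleanup plus CutSmart. With picomoles of product near 100 nt, the column should cost about 10%, which I can spare. If either direct version cuts well, I will use it. Otherwise, the pool goes through the column and into CutSmart.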